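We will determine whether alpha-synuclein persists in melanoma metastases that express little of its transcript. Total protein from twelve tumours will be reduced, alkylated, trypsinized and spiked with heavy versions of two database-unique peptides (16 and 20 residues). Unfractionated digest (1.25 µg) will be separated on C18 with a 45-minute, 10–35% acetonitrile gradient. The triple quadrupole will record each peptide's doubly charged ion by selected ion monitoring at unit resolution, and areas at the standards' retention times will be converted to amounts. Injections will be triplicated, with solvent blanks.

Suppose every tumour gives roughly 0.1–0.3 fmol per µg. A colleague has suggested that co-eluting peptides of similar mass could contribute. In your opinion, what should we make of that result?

If this result were wrong despite clean blanks, tight triplicates and well-behaved standards, the likely failure would be the assignment of the light signal. Selected ion monitoring records only precursor mass-to-charge ratio, with no fragmentation to confirm sequence. Database uniqueness does not make a peptide's mass unique. The heavy standards show where the real peptide would elute, but cannot identify whatever else appears there. Solvent blanks contain no tumour matrix, and repeat injections reproduce an interference faithfully.

The question is whether interference could be large enough. The reported level corresponds to only about 0.13–0.38 fmol on column, within 1.25 µg of digest containing very roughly a nanomole of peptides. Hundreds of thousands of species, including missed cleavages and modified forms, crowd into 45 minutes, each with several isotope peaks and often several charge states. A window about 0.7 m/z wide is therefore likely to admit unrelated ions at almost any retention time. One modest peptide, or an isotope peak of an abundant one, could supply the entire signal. Agreement between the two targets would help somewhat, but both sit against the same crowded background. Similar low values in all twelve tumours are just what a shared matrix background would produce, although they do not prove it.

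Even authentic peptide would leave a second question, because red blood cells are rich in alpha-synuclein and a little trapped blood could account for trace amounts.

The colleague's concern is therefore decisive. The values cannot establish persistence and are at best approximate upper limits, quite possibly consisting mostly of interference. The digests should be rerun by multiple reaction monitoring on the same instrument, with at least three transitions per peptide, requiring co-elution and fragment ratios matching the heavy standards. High-resolution parallel reaction monitoring or enrichment would help if sensitivity is limiting. An alpha-synuclein-knockout melanoma digest should define the background and detection limit, and any confirmed signal should be checked against haemoglobin content or tissue staining before being assigned to tumour cells.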